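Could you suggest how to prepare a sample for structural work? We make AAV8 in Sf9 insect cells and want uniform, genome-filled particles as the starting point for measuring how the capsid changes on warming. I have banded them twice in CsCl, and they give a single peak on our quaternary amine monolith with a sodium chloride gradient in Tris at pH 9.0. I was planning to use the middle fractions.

Your trace arises from surface charge, whereas CsCl sorts by density. Filled capsids whose VP1 N-termini are already outside band normally and, without magnesium, largely coelute with the rest. Your middle fractions could therefore contain them before any warming.

Add 10 mM MgCl₂ to both column buffers, since lower levels are unproven for AAV8. Keep the main full peak apart from anything later, and neutralize straight away. Insect-derived material may behave differently, so test intact particles with an antibody to the VP1-unique region, using capsids heated at 60°C for 15 minutes as your positive control.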